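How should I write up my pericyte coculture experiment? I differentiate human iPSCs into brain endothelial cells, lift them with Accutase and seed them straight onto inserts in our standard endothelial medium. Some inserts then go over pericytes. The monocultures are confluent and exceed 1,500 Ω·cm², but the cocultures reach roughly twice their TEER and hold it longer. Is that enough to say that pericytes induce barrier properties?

First repeat it with 10 µM Y-27632 in the seeding medium. This ROCK inhibitor is often saved for thawing, but fresh cells also attach and spread better with it. Leaving it out can halve monoculture TEER, and pericytes can restore that loss, which looks like induction. Confluence, normal junction staining and passing 1,500 Ω·cm² do not exclude this.

Split one cell suspension and seed it with or without inhibitor. At 24 hours, change both compartments to inhibitor-free endothelial medium. Only then place half of each group over pericytes, at about one per five endothelial cells. Keep all four groups in endothelial medium.

Read duplicate filters daily for a week in at least three differentiations, using TEER = (resistance − blank resistance) × filter area.

If pericytes help only the untreated cells, bringing them near the treated monoculture, call it rescue of plating stress. If they lift TEER above a high, stable treated control, you have evidence of enhancement. The evidence for this pitfall is narrow and pericyte effects vary, so let those four groups decide for your line.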